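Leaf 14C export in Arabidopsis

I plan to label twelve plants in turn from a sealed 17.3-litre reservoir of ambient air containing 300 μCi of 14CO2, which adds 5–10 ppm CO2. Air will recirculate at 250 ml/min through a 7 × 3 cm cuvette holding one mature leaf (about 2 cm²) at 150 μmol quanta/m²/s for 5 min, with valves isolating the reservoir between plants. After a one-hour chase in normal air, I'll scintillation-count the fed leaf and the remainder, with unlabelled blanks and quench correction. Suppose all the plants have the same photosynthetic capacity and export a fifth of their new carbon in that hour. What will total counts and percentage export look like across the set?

Reusing one reservoir relies on each leaf removing very little of its contents, which can fail with large, fast-photosynthesising crop leaves. Your reservoir holds roughly 300 μmol of CO2. A 2 cm² Arabidopsis leaf fixing roughly 6 μmol/m²/s takes about 0.36 μmol in five minutes, or 0.12% of the supply. Twelve leaves remove only about 1.5%. Swapping a few tens of millilitres of cuvette gas for room air at each change costs another few percent over the series. A substantial decline would need a real leak or far larger leaves.

The method also assumes that the leaf photosynthesises normally during the pulse. An extra 5–10 ppm CO2 is negligible, and your flow supplies about 4 μmol per minute against uptake of roughly 0.07, so drawdown in the cuvette is only around 2%. The brief delay while labelled air fills the cuvette is the same for every plant.

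Finally, it relies on the label staying in the plant until harvest. Arabidopsis stores much of its new carbon as starch, so the fed leaf must be counted in full, including insoluble material, or export will be overestimated. Counting the whole tissue, as you propose, covers that, and thin leaves are easy to digest. Respiratory losses over one hour should be modest and similar across plants.

You should see essentially level total counts, at very roughly 0.3–0.4 μCi per plant, or around 700,000–900,000 dpm. Any downward drift from first to last should be only a few percent, probably smaller than the scatter from leaf area. Export should be close to 20% throughout, with no trend in labelling order, because the small change in label supply affects the fed leaf and the remainder in equal proportion. The plan is sound as it stands.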